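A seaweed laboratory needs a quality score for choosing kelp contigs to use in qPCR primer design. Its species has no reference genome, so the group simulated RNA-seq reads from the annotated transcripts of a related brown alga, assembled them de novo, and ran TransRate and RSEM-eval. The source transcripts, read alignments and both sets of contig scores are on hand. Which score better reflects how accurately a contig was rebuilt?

Begin with how a score arises. Related isoforms can yield a long contig and a shorter one contained within it. Reads fitting both are assigned probabilistically, and the longer contig may take them all. The shorter then scores at the bottom even if every base is right.

Accuracy ignores that competition. For reciprocal best matches, it is F = 2PR/(P + R), with P and R the correct bases divided by contig and transcript length respectively. A single correlation with F therefore blends treatment of redundancy with grading of sequence, and the former can decide the winner.

Separating them takes two analyses. Plot score against F, and flag TransRate's minimum and, provisionally, RSEM-eval scores at or below zero. Confirm that accurate flagged contigs are contained in others and nearly readless. Calculate both Spearman correlations on all matched contigs, averaging tied ranks, then again without contigs flagged by either tool.

Report both, with flagging rules, counts and paired bootstrap intervals for the differences, since filtering selects on the scores under test. Declare a better scorer for kelp only if they agree.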